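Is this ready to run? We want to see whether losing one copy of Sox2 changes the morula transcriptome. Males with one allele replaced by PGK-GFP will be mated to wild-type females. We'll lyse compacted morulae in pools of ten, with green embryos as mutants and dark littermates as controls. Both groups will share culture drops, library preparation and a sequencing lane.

Batch effects would be the standard objection, but you have covered them by processing the groups together.

I would question treating darkness as a genotype when the marker lies in a developmentally regulated gene. Such a marker may stay faint until its host becomes busy, possibly because it responds to the surrounding chromatin or enhancers. Until then, carriers and noncarriers look alike. Here you would struggle to fill a green pool, and up to half of your "controls" would be mutants, shrinking any real difference.

So the plan needs changing. PGK does not guarantee early fluorescence, and onset must be predicted locus by locus from the host's strong zygotic transcription. That means roughly eight cells for Pou5f1, but the blastocyst for Sox2. If your question requires morulae, lyse them individually and genotype each from a share of its material before grouping the data. If blastocysts will do, sort at about day 4.5, after checking fluorescence against genotype in a pilot batch. Confirm that about half are green, and immunostain spare embryos from both pools for SOX2, remembering that heterozygotes retain a working copy.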